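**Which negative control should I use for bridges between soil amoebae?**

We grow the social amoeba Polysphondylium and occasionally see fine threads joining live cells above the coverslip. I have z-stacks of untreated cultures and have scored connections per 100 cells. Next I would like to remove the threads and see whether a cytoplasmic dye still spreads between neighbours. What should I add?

Most people would reach for latrunculin, since it often clears mammalian nanotubes. However, it does the opposite in your organism's relative Dictyostelium. There, 10 µM latrunculin B makes tubes around 25 times as common, and 5 µM latrunculin A also allows them to form. Microtubules may hold them up, so rounded cells with disrupted actin can still be connected.

The Dictyostelium choice is 50 µM cytochalasin D, which suppresses tubes even with latrunculin B present. Support for this is limited and may not extend to Polysphondylium, so test it first:

1. Set up solvent alone, 50 µM cytochalasin D, 10 µM latrunculin B and the two combined, all with equal DMSO.
2. After 20–60 minutes, take live z-stacks without washing. Fixation breaks tubes.
3. Score raised connections by brightfield or a fresh membrane stain, aiming for 1,000 cells per condition over three independent runs.

If latrunculin induces threads, their absence in the combination is good evidence of suppression. If threads survive cytochalasin, adjust dose or timing before measuring dye spread. Cytochalasin can also hinder engulfment and movement, so watch for dye actually crossing a thread.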